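A test whose strength was set on a sensitive subject can miss a less sensitive one entirely. Consider the calibrated filaments used to measure touch in rats. A series suited to the paw stops at about 15 grams, but a feeding rat often needs more on its chin before it flinches. With paw filaments alone, the chin can seem numb. Any response that begins beyond the tested range is recorded as no response.

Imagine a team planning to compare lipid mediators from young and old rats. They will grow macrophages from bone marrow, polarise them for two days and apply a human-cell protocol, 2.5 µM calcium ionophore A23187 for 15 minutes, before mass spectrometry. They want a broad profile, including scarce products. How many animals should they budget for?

That calculation assumes that a stimulus imported from other cells will produce something to measure. The ionophore is their paw filament, and the rat cells may be the chin. If scarce products stay undetectable at both ages, extra animals will only add blanks, and a real age difference could be missed.

For rats this is a suspicion. In polarised mouse marrow-derived macrophages, ionophore can yield substantially fewer cyclooxygenase and lipoxygenase products than sterile-filtered Staphylococcus aureus-conditioned medium, although laboratories report mixed results. The reason is unsettled, and the alternative involves a different, longer stimulus, so simply pressing harder with ionophore is no proven fix.

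The team should first split a few rats' cells between ionophore and ready-made conditioned medium, at 1% for three hours. Each needs a vehicle control, and the medium also needs a cell-free blank and a viability check. They should then calculate animal numbers using whichever stimulus lifts their products clearly above background.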